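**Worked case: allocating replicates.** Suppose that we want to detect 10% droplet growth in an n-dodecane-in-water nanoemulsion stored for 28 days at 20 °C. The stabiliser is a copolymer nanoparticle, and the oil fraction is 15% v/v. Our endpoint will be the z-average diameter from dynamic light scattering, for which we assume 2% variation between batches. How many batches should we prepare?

A sample-size calculation assumes that the endpoint moves when the system does. If the endpoint condenses a mixed population into one value, that assumption can fail, and replication merely narrows the error bars around an uninformative result.

In this system, volume-average diameter can grow by roughly the amount we seek while the z-average scarcely responds. The cause is unknown. Our calculation would recommend a few batches, and we might then confidently exclude growth that had occurred.

We must change the endpoint first, because no number of flat z-averages rules out coarsening. Size three fresh pilot batches by analytical centrifugation, which separates droplets before detecting them, using 1% v/v samples, 2 mm cells and steps from 500 to 4000 rpm. Calculate the required replication from their scatter in volume-average diameter and distribution width. Then follow whole distributions weekly, counting broadening or a second population as ageing even if the mean holds.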